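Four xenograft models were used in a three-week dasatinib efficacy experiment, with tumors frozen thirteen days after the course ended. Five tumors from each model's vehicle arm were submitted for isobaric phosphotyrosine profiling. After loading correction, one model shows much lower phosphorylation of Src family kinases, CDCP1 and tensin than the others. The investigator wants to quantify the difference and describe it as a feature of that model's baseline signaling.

A site's measured intensity can be written as the product of its baseline level, any treatment effect, sample loading and the peptide's instrument response. Loading has been corrected, and the response factor cancels when the same peptide is compared across channels. A ratio between models therefore equals their baseline ratio multiplied by the ratio of their treatment effects.

That last term matters in animals given weeks of dasatinib. Their Src family kinases and substrates can remain less phosphorylated for one to three weeks despite plasma clearance, so a late harvest alone would not justify setting it to one. Here, however, every profiled tumor came from a vehicle arm. None encountered the drug, the term equals one, and the ordinary baseline comparison holds.

For each site, calculate log2(model mean / cohort mean), using a common reference channel if the samples span several runs. Confirm that replicates agree, and apply Benjamini–Hochberg correction when testing across sites. The investigator can report consistently low values as that model's baseline phosphorylation, with no allowance for time since dosing.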